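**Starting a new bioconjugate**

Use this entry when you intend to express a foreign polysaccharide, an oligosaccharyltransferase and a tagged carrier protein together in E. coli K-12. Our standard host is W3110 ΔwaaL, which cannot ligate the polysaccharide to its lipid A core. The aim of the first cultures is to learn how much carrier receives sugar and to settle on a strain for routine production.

This host lacks the ligase but still carries wbbH-wbbL. Although K-12 makes no O-antigen, these leftover genes suppress PglL glycosylation with Klebsiella O2, and deleting them can take conversion from roughly 10% to roughly 90%. Some other systems work well with the genes in place.

1. Induce the unaltered host and a transferase-free control. Measuring first may save you a knockout.
2. Probe whole-cell lysates on an unsaturated anti-tag Western blot. The tag reveals both bare carrier and the glycosylated ladder above it.
3. Divide ladder signal by total carrier signal to obtain conversion. If most carrier is modified, keep the host, since there is little to gain.
4. If conversion is low, verify polysaccharide synthesis, because no deletion can compensate for absent glycan.
5. With synthesis confirmed, remove wbbH through wbbL by lambda Red. This is the key step for PglL with O2. For other pairings it is unproven but worth trying.
6. Compare conversion and yield per litre beside the parent, as both matter for production. Bank the better strain.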